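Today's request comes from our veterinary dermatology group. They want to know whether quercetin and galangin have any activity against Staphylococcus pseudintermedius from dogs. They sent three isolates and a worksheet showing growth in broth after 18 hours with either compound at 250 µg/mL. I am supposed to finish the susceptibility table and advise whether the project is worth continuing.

First I need to run both compounds against each isolate in twofold dilutions spanning 8–512 µg/mL, and inspect the entire row even if the top well is cloudy.

My reason comes from S. aureus, where these flavonols can inhibit at one concentration and permit growth a dilution or two higher. The worksheet's dose might have overshot. It might equally have been too low, because quercetin's reported MICs vary roughly tenfold. Support for reversal is slight, some labs find no activity, and I can't assume it carries over to this species. My own plates must settle that.

I'll match solvent across wells and correct each reading with its own compound-only broth blank. Half the control's growth or less, at any dose, earns further work. Apparent reversals get a second run, monitored hourly for a full day, to separate real regrowth from pipetting mistakes.

My table will list the lowest dose that consistently stops growth and flag failures above it. Only rows that grow throughout get "MIC > 512." Until then, the MICs remain undetermined, and I won't recommend stopping.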